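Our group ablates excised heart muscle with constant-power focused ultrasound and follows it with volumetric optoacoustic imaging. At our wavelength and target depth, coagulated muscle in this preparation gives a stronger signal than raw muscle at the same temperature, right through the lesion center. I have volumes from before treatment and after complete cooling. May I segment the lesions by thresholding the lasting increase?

Yes, you may. Brightness thresholds can miss the core when coagulation lowers its signal, as can happen in brain near 780 nm, probably because extra scattering blocks light. That calls for finding interrupted heating curves instead. Your lesions brighten all the way through, so the usual approach fits.

Align the volumes, compute (after − before)/before at matched temperature, and keep the connected region around the focus that exceeds the variation in untreated muscle. Findings on the direction of change are mixed among labs, so check your cutoff against stained slices.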